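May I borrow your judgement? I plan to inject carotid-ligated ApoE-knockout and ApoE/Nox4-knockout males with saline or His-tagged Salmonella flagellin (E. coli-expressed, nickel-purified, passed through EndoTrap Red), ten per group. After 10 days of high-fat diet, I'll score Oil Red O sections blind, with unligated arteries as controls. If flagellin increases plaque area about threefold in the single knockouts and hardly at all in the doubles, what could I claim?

The material starts in E. coli, so endotoxin will accompany flagellin through lysis and partly through the nickel column. Any that reaches the mice could promote plaque, and neither saline nor the double knockout would expose it, since Nox4 can also contribute to TLR4 signalling. However, EndoTrap typically removes most of it. As a rough estimate, a residue of 10–100 EU per milligram in a 10 microgram dose would deliver 0.01–0.1 nanograms. Rapid, marked acceleration of plaque is usually produced with micrograms of endotoxin, so even a considerably poorer cleanup would be unlikely to explain a tripling in ten days. An endotoxin assay on the final lot would document that margin.

Once injected, flagellin can reach TLR5 on endothelium, but also in liver, gut and immune tissues, and some may reach the cytosolic NAIP/NLRC4 sensor. Nox4 is missing throughout the double knockout, so the plaque response cannot identify the receptor or the responsible cell. This limits the mechanistic detail without undermining the genetic comparison.

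At the artery, disturbed flow and high lipid levels produce the lesion that Oil Red O records. A lost response could mislead if the double knockouts were unable to form plaque, or already had near-maximal lesions. Their saline group reveals either situation directly, and measurable, submaximal lesions there would dispose of the concern. The unligated arteries show whether the effect needs disturbed flow.

The supportable claim is that recombinant flagellin accelerates early, lipid-rich plaque formation in ligated carotids of fat-fed male ApoE-knockout mice, and that this increase largely depends on Nox4. It should rest on the genotype-by-treatment interaction, with absolute areas shown for all four groups. Residual endotoxin is unlikely to change that reading. Naming an endothelial TLR5–Nox4 pathway, or extending the finding to chronic spontaneous atherosclerosis, would need further experiments.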